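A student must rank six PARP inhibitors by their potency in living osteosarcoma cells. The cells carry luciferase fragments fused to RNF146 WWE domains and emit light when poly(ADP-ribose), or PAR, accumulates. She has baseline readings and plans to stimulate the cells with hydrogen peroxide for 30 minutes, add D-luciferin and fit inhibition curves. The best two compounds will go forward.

**What would most people try first?** They would borrow the immunoblot dose, several hundred micromolar peroxide.

**Why could that spoil the ranking?** Luminescence rises from about 12.5 to 50 µM but is suppressed beyond that, leaving little induced signal to inhibit.

**What should she do instead?** She should titrate peroxide twofold from about 3 to 200 µM, since the ceiling comes from one line, and test inhibitors at a dose where signal is still climbing. She should also treat matched nonbinding R163A reporter cells. Dimming in both lines indicates interference and must not count as potency.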